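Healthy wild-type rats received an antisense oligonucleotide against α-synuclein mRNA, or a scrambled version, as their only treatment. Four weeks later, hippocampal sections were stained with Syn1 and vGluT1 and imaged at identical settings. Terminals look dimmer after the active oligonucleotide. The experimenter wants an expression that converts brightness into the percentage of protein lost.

Begin with what produces the light. Within the detector's linear range, a terminal's intensity is I = B + k × a × C. Here B is background, k reflects staining and imaging efficiency, C is protein concentration, and a is the fraction of epitopes that the antibody can reach.

Let S = I − B. With matched processing, k cancels between groups:

S(treated) / S(control) = [a(treated) / a(control)] × [C(treated) / C(control)].

Brightness therefore tracks protein whenever accessibility stays constant. That condition may fail when α-synuclein aggregates, as after fibril seeding, because Syn1 binds residues 91–99 at the border of the fibril core. Such tissue calls for confirmation with a C-terminal antibody.

These rats, however, are healthy wild-type animals whose only treatment reduces synthesis. Nothing is driving aggregation, so the accessibility ratio can be taken as one, giving:

Percent loss = 100 × [1 − S(treated) / S(control)].

Outline terminals using vGluT1, average S within each rat, and insert the group means. The existing Syn1 images are sufficient, and the dimming can be read as knockdown.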